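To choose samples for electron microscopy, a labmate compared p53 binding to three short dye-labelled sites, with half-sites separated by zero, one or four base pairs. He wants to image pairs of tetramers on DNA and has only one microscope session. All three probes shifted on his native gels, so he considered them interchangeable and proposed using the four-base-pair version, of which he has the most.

A shift does not show that DNA sits on paired tetramers, so this choice could waste the session. He can check directly, because lightly fixed p53 carries short duplexes through SDS electrophoresis even though the DNA is a poor glutaraldehyde substrate.

He should bind each probe for 15 minutes at 25°C, including a nonspecific control, and fix with 0.025% glutaraldehyde for 20 minutes. The unheated samples go onto a 4–12% MOPS SDS gel at 4°C. Scanning the dye before staining the protein will locate DNA at the single tetramer, around 260 kDa, and at the double, 200–250 kDa higher. Stain alone would mislead, as DNA-free protein also forms ladders.

For each lane, he should calculate R = double-tetramer dye signal / single-tetramer dye signal. He can expect nearly 0.6 for adjacent half-sites, about 0.4 for a one-base-pair spacer, and a quarter or less for a four-base-pair spacer or nonspecific DNA. The highest R identifies the best candidate, probably the unspaced site. R is not an affinity, and the geometry remains a question for the microscope.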